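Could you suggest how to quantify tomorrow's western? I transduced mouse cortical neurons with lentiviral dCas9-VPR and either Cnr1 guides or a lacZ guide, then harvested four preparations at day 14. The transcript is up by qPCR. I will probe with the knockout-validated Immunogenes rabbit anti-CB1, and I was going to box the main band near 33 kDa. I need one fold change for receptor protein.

A band can vanish in a knockout yet fail to grow when transcription increases. With your antibody, expect Cnr1 activation to leave the dominant ~33 kDa band essentially unchanged and lift the faint ~45 kDa band about two- to fivefold. Your box could miss that, and boxing both would dilute it.

Commit to ~45 kDa now. Using exposures within each band's linear range, normalize to loading, divide by the matching band's lacZ mean, and report both ratios. Labs have had mixed results, so check that the pattern repeats across your preparations.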